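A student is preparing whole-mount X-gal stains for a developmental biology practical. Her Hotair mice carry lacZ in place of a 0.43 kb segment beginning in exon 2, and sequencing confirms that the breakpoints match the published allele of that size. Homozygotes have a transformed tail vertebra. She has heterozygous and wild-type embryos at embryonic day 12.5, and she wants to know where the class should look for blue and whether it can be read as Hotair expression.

Blue appears where a cell transcribes the modified locus, processes the transcript and translates it into enzyme. Staining therefore follows the native RNA only if the allele preserves what those steps need, and the promoter alone may not suffice. A knockout phenotype requires only loss of function, so it cannot establish that a reporter works.

It follows that a thorough deletion can give a good null and a poor reporter. This happens at Hotair when nearly the whole gene is replaced from exon 1. Lost regulatory or splicing elements are a plausible but untested explanation, and direct evidence is limited to this locus.

Her replacement begins in exon 2, leaving the first exon and intron in place. It is also the exact allele known to follow the endogenous RNA, so the ordinary reading holds.

She should stain about five heterozygotes for up to 24 hours, beside wild-type littermates and a proven lacZ line. The class should look at the tail bud and genital tubercle, and read blue above the wild-type background as Hotair expression. No redesign is needed.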